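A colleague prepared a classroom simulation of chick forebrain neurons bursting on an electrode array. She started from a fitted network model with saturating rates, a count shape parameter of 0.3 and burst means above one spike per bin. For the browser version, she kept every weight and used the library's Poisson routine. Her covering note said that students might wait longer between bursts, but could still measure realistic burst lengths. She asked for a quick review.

Burst length is the measurement most at risk. The original negative-binomial noise is concentrated within bursts, where runs of zeros appear to shut down saturated activity. With unchanged weights, expect Poisson bursts to remain common and become longer. Long waits would be expected after refitting under Poisson, which changes the couplings.

Restore the distribution by sampling Poisson(gλ), where λ is the predicted mean and g comes from Gamma(shape 0.3, scale 1/0.3), redrawn for each electrode and bin. The effect's size is unestablished, so time bursts in free runs of both versions before class.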